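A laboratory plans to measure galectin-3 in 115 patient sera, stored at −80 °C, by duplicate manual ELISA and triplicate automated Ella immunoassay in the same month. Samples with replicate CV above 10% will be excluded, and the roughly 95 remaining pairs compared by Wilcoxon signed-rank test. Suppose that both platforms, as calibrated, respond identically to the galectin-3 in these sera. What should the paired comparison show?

The comparison should show no systematic difference between the platforms. The median paired difference should be close to zero, and the Wilcoxon test should be non-significant, apart from the usual 5% chance of a false positive at a threshold of 0.05.

If both assays respond identically, each serum's two results differ only through measurement error. Positive and negative differences should therefore be about equally common and similar in size, giving similar rank sums. Pairing removes the variation between patients, and both platforms share the same storage history.

Excluding about 20 samples might seem a source of bias, particularly as the manual ELISA will probably account for most failures. However, the rule selects on replicate scatter, and it would have to favour high or low readings on one platform to shift the comparison appreciably. Nothing here suggests that it does. Likewise, averaging three replicates instead of two improves precision without changing the expected value. The roughly 95 pairs should scatter around the line of identity.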